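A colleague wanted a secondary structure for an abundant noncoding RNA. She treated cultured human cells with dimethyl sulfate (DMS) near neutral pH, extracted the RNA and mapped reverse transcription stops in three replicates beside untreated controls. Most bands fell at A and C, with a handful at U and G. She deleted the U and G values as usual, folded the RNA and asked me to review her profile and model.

Her folding input is right, but G and U should be missing from that file only. The deleted uridines may be pseudouridines, which sequence as U but appear to react more readily with DMS. She should restore every U and G stop that reproducibly exceeds the untreated control and plot them separately.

Support for this link is limited and labs disagree, so she should test her sites with the carbodiimide CMCT before proposing unusual folding. She needs about 30 micrograms of total RNA that never saw DMS, treated with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. After precipitation, four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, removes adducts from G and U while pseudouridine keeps its own. She can then map stops beside a sample lacking CMCT.

Uridines positive in both assays are probably accessible pseudouridines. Until then, her legend should call them possible pseudouridines and give local environment as the alternative.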